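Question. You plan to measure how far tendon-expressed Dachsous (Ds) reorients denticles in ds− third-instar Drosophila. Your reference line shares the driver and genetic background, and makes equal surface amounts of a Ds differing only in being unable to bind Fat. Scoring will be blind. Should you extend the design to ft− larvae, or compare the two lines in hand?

Model answer. Range is being read from a difference between two lines, which misleads if one carries a load that the other lacks entirely. Untagged delivery particles, for instance, can register in a tag assay, a background that buffer blanks miss. Likewise, driving Ds can shift distant denticles even without Fat, so comparison with a plain mutant can make a one-cell range look like two.

That error requires the lines to differ in more than signalling. Here, however, both make the same amount of protein in the same cells, and only binding to Fat is disabled. Any disturbance unrelated to binding should appear in both and cancel.

Compare the two lines in hand, starting with five larvae each. Report the farthest distance showing a shift toward the source, provided that the intervening cells also respond.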